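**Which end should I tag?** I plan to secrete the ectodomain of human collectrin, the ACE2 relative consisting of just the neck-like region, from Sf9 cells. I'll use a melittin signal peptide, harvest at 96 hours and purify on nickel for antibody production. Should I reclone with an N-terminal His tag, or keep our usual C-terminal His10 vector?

**Best answer:** Several days in warm medium is reason to ask whether a protein can alter itself, since an active enzyme keeps working until harvest and depletes the form you meant to collect.

Full ACE2 ectodomain has that problem. It is secreted well but binds nickel poorly, probably because its zinc carboxypeptidase site removes its own C-terminal tag. When activity is dispensable, people block the pocket with T371W and get about 10 mg/L, compared with 1 mg/L or less using EDTA.

That requires a catalytic domain, which collectrin lacks. Keep your C-terminal vector, load the clarified supernatant onto suitable nickel resin, wash with 20 mM imidazole and elute with 300 mM.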